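A negative PCR on a sheep's nasal swab seems to say that the animal carries no mycoplasma. Yet the same extract, diluted tenfold, can test positive, because something in it, possibly abundant background DNA, inhibits the reaction. Whatever travels with a target can silence the test for it.

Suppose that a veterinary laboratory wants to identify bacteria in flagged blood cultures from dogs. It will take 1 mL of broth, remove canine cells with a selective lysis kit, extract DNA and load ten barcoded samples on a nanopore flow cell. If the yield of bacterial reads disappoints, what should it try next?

An extensively treated sample is entering a delicate detector, and in that arrangement, adding more sample also adds more of anything that interferes. The pores correspond to the PCR, and residues from cell removal to the swab's inhibitor. Scarce reads could be blamed on scarce bacteria, prompting a heavier load or harsher depletion.

In human blood cultures, depleted extracts can kill pores, probably through carryover, while even perfect depletion offers only about 1.6 times the microbial data. For dogs this is a suspicion, and dilution is no proven cure. Split some broth and extract half untreated, using an inhibitor-removal kit. Clean with 1.8× AMPure XP beads if A260/230 is below 2.2. Run treated and untreated halves on separate flow cells, comparing pore survival and bacterial bases per hour. If the untreated half does as well or better, drop depletion and discard canine reads by computer.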